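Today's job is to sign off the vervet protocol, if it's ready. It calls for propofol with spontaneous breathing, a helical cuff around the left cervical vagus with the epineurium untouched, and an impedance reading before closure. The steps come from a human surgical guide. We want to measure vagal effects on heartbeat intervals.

This trusts a map of one species to say where a nerve ends in another. If a second nerve shares the wrapping, an electrode will excite both, and their effects can cancel or reverse.

Rhesus macaques show the danger: their sympathetic trunk can lie against the vagus or fuse with it, and cuffing the pair can cause tachycardia. I don't know that vervets are the same, but if they are, we could report shortened intervals as vagal, with impedance looking fine.

I'll sign once we add a search for the trunk, under magnification, along about 3 cm. We must separate it before cuffing, opening any shared epineurium and sparing fascicles. Then we'll test with 30-second trains at 30 Hz, starting from 0.2 mA. Slower breathing with little cardiac change is the rhesus result, and only a guide for us. A faster heart will mean checking for sympathetic capture, reseating and retesting.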